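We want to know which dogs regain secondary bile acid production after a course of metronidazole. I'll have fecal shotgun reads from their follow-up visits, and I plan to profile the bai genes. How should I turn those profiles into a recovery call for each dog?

In children with short bowel syndrome, baiA, baiB, baiCD, baiF and baiH appear even in non-producers, so counting genes misleads. For dogs, that's a risk I need to check.

I'll compare each gene with measured fecal bile acids in some dogs, non-producers included. I'll use diverse carrier references, since narrow ones miss carriers and looser thresholds can admit baiE lookalikes. If those five appear regardless of production, I'll try baiE first, with baiG and baiI as optional support. Then I'll call recovery with whichever rule matches the canine chemistry.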